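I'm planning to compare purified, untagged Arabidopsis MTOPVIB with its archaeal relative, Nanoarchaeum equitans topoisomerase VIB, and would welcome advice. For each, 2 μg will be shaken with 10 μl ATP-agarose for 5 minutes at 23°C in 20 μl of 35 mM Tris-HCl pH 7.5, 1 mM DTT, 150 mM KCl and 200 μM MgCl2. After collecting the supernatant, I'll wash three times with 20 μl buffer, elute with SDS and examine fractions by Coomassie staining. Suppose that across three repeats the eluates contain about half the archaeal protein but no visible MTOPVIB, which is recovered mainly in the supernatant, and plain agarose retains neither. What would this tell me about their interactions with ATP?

Each 2 μg of protein can end up in the supernatant, the washes or the eluate, or be lost to surfaces or degradation. Recovery of most MTOPVIB in the supernatant excludes major loss, and the blank plain agarose argues against precipitation or matrix sticking as the source of the archaeal band.

During incubation, the protein must recognise tethered ATP. Such resins typically carry roughly millimolar ligand, far above the micromolar protein, so capacity is not limiting. Magnesium is modest and five minutes is brief, but retention of half the archaeal protein shows that these conditions support binding by a related fold. The linker could obstruct MTOPVIB selectively, or its domain could be misfolded, but nothing here points to either, and there is no tag to interfere.

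At washing, a rapidly dissociating protein could be lost and leave an empty eluate. However, the supernatant is collected first, and substantial binding would deplete it however quickly the protein subsequently came off. That protein would then appear in the washes. Finding MTOPVIB mainly in the supernatant therefore argues against appreciable binding followed by wash loss. Some protein in the first wash is expected anyway, because the beads hold perhaps a third of the liquid, and the plain agarose provides that baseline.

Finally, SDS should release whatever remains. With a rough Coomassie limit of 50–100 ng, a fully loaded blank eluate means less than about 5% retention, against 50% for the archaeal protein.

The result would show that archaeal topoisomerase VIB binds ATP-agarose whereas isolated MTOPVIB has no detectable stable binding under the same conditions. The likeliest reading is that MTOPVIB has lost or greatly weakened its relative's ATP binding. Very weak binding, or binding that requires SPO11 partners or DNA, would remain possible.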